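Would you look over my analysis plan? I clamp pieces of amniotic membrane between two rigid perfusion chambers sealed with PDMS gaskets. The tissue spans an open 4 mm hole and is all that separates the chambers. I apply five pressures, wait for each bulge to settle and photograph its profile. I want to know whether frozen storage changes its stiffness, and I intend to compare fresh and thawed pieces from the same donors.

Comparing steady deformation is the standard approach, and its weakness is that a stiff support can conceal a soft tissue. With epithelium on PDMS, that can justify timing recoil against a stripped device, although success varies by lab and you would need to test it on your rig. Your amnion spans the hole unsupported, so it bears the pressure itself. Go ahead with your plan.

Mount each piece with the same orientation and minimal slack, keep the temperature constant and run a few gentle inflation cycles. At each settled pressure difference P, measure the bulge height h. With hole radius a = 2 mm, a spherical cap has radius R = (a² + h²)/(2h), and its membrane tension is T = PR/2. Obtain strain from the change in profile arc length relative to the unloaded length.

Plot tension against strain and compare slopes over a common interval, because amnion stiffens as it stretches. Exclude runs that leak or slip. Finally, calculate the fresh-to-thawed difference within each donor and report its mean with a confidence interval.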